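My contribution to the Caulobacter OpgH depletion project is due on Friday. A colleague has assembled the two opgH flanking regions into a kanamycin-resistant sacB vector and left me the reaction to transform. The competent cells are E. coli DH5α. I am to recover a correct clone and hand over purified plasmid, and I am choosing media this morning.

The gene name reminds me that Caulobacter OpgH depletion strains need M2G and inducer during construction, probably because dilute PYE strains their envelopes. My recipient, however, is an E. coli cloning host. It will merely carry the flanking DNA, with its own glucan synthesis untouched, so that concern does not apply.

Routine cloning is right. I will recover the cells in SOC, plate on LB with kanamycin and incubate overnight at 37°C. Then I will check several colonies by PCR, miniprep the positives and have the insert sequenced.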